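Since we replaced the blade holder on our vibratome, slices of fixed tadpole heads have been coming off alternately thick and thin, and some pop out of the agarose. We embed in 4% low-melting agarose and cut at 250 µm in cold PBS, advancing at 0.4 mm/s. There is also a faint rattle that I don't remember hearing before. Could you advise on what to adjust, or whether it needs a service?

Most likely the new holder or its blade is loose. A blade that can move rides over the block on one pass and digs in on the next, which would explain the alternating thickness, the rattle and the dislodged tissue. You probably won't need a service.

With the machine off and the blade out, remove the holder and clean any glue or salt from the mating surfaces. Check that it is the right part and that no washer or spacer stayed with the old one, then refit it and tighten as the manual specifies. Clamp a fresh blade evenly along its length. Check the clearance angle too, because too shallow an angle makes the bevel press on the block and also gives thick and thin slices. Use your previous setting or the manual's default, as scales differ between models. If your machine has a vertical vibration calibration, such as Leica's VibroCheck, rerun it.

Next, secure the tray and specimen plate and cut a plain 4% agarose block. Uneven slices mean the fault is still mechanical. If you have the old holder and it is usable, refit it, since quiet, even cutting would identify the new one as the culprit.

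If plain agarose cuts well but heads still pop out, improve the embedding. Blot each head, swirl it in molten agarose for a few minutes at about 37 to 40 °C, then embed in fresh agarose, because a film of PBS prevents a good grip. Keep the block short and wide, with 2 to 3 mm around the tissue, and glue it to a dry plate. Your agarose concentration and thickness are fine, though slowing to about 0.2 mm/s helps through cartilage and eyes.

Book a service if the rattle persists with both holders or you can feel play in the drive arm, and keep valuable samples back until then.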